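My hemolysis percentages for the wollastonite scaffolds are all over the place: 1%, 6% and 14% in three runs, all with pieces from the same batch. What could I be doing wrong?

My best bet is uneven pH. Wollastonite makes the liquid alkaline, so differences in piece size or rinsing can change lysis considerably. In order of likelihood, I would check these:

1. Leaching varies between pieces. Fix the mass to volume ratio and give every piece the same 24 hour PBS soak and rinse. Report unsoaked results too, since soaking can hide a real effect.
2. Debris or stray cells are inflating the absorbance. Rinse off loose particles, spin at 800 g for 15 minutes, then transfer the supernatant and spin again. Subtract a scaffold blank without blood.
3. The blood differs between runs. Use the same source and age, wash until the supernatant is colourless, and match the cell concentration.
4. Scaffolds are grinding the cells. Replace shaking with gentle inversion every 30 minutes for 3 hours at 37 °C.
5. Contact time differs between runs. Wollastonite keeps reacting, so lysis may still be climbing when you stop. Time it exactly and spin promptly.

First look at your old controls, because a rising saline reading or shifting total lysis reading implicates the blood. Then run three soaked and three unsoaked pieces with one blood sample, measuring final pH and absorbance at 540 and 700 nm. Lysis that tracks pH suggests leaching, while a raised 700 nm reading means particles.

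If the scatter persists, test extracts alongside whole pieces. Consistent extracts would point to surface damage or haemoglobin adsorption by the scaffolds.

Before calling the scaffolds non-hemolytic, also run 24 hour tubes with their own controls and blanks, since a short test can miss later lysis.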